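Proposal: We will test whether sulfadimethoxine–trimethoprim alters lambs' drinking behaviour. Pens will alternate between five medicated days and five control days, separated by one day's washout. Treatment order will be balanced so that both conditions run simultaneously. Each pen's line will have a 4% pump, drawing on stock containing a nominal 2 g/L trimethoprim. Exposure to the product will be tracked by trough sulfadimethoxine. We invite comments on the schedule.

Review: Weather is the obvious threat to a drinking study, but running both conditions at once takes care of it. My concern is that one constituent defines when a whole mixture is present and when it has gone. Constituents of differing solubility needn't move through plumbing in step, and whatever is held up during dosing may emerge afterwards.

From a stock of this strength, trimethoprim can reach troughs at only about 5% of target while sulfadimethoxine is near target. It probably precipitates, though the fresh stock can look perfectly even. It can also persist in troughs for at least three days after treatment. The medicated periods could thus test little more than the sulfonamide, while the control periods include some trimethoprim. Both errors would shrink any effect of trimethoprim, and favour the conclusion that the combination leaves drinking unchanged.

The schedule cannot be fixed until each drug has been measured where the lambs drink. Please run one preliminary cycle, assaying both in stock and troughs before each renewal and about 1, 4, 8 and 12 hours afterwards. If trimethoprim stays low, try a more dilute stock at a higher pump fraction, and repeat the assays. Look for deposits daily, flush when dosing ends, and continue sampling beyond three days. Allow a washout at least long enough for both drugs to clear, and use their separately measured concentrations to define exposure in the main study.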